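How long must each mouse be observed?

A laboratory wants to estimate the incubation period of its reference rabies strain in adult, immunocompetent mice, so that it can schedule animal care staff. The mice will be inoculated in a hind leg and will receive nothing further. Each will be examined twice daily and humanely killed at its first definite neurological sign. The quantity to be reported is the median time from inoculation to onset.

Start from how an observation arises. Virus travels from the leg to the central nervous system, and signs appear at time T. If observation is due to stop at time C, we learn T whenever T ≤ C. Otherwise we learn only that T > C.

A mouse that is well at C may thus either fall ill later or never fall ill. In some lyssavirus infections, one antibody dose can push T beyond the last control death without preventing disease. Setting C at that death then merges delay with cure. Because findings vary among laboratories, anyone claiming protection should test their own regimen with C near day 100.

Here, however, the mice receive nothing after inoculation. There is no antibody to shift T, and no protection is being claimed. Each mouse is removed because its signs have begun, so its T is already known to within the interval between examinations. Further observation cannot change that value, or the median calculated from it.

Therefore, end each observation at onset, enter any mouse that stays well as censored, and report the Kaplan-Meier median.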